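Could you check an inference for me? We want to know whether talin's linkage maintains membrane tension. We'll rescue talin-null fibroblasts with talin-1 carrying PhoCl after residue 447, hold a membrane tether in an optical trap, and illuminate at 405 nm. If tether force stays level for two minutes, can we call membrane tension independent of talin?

You would be treating light delivered as a connection broken. Whenever a triggered linker keeps carrying load, everything downstream stays put, just as though the connection were unimportant.

Expect that ambiguity here. Neither PhoCl nor PhoCl2c in talin collapses cells, even with prolonged exposure near 1,000 mW/cm², and nobody knows why. Tension can't be trusted to speed release, so your flat trace could hide a real dependence.

Split talin at the same site and join the chains through AsLOV2-Zdk2. Although noncovalent, this pair holds talin-scale forces for minutes in the dark. Choose V416L, whose slow rebinding makes disruption most reliable, and pulse at 458 nm, starting near 3 mW/cm². Label head and rod separately, image at 561 and 514 nm, and treat a light-insensitive AsLOV2 control identically. Interpret tether force only where you see the rod move inward and leave the head behind.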